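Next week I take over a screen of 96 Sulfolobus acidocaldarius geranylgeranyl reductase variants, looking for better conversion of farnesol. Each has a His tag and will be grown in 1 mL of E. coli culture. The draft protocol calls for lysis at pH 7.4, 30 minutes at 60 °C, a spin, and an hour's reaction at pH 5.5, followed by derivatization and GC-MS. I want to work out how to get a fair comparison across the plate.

Above all, I will replace the heat step with cobalt purification of unheated lysate. That gives active reductase with no detectable precipitation at pH 5.5, whereas the heated preparation can largely precipitate there despite a handsome gel. The warning comes from a passing observation and the cause is unknown, but I won't stake a plate on ignoring it.

I need one 20 µL resin tip per variant. Each filtered lysate gets five pipetting rounds, a wash, and elution in 80 µL of 10 mM PBS, pH 7.4, containing 25 mM EDTA and 50 mM NaCl. EDTA strips the resin, but recovers about as much as imidazole. Imidazole would need desalting, since it resists acidification and can interfere with derivatization and recovery.

For each reaction, 75 µL of eluate goes into 18.5 µL of 1.08 mM FAD, 13.52 mM farnesol and 135 mM succinic acid, pH 4.0. Adding 6.5 µL of 1 M dithionite starts it at pH 5.5, and it runs for an hour at 37 °C. I will order the tips today.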